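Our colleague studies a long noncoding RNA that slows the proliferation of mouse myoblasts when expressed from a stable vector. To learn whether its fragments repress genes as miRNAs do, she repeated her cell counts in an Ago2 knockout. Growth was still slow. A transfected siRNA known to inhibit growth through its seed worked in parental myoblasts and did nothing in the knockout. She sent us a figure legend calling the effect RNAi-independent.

That legend would discard a mechanism that may still be operating. Seed pairing represses targets without slicing, so Ago1, Ago3 and Ago4 can do the job. A transfected siRNA can lose its effect in the very Ago2-null cells where vector-made shRNAs keep theirs. The evidence for this comes from a few RNAs in one human cell background, and labs report mixed results, so she needs to check her own myoblasts.

We advised expressing at least two shRNAs known to act through their seeds in mouse cells, plus a scrambled hairpin, with vector, selection and timing comparable to those of her noncoding RNA. She should verify expression and compare each construct with its negative control within each genotype.

If the knockout restores growth with the shRNAs but not with her RNA, she has evidence against RNAi. If the shRNAs still slow growth, she should remove more Argonautes, retest, and measure Ago4. For now, the legend should read, "Ago2 is not required in these myoblasts, and RNAi remains possible."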